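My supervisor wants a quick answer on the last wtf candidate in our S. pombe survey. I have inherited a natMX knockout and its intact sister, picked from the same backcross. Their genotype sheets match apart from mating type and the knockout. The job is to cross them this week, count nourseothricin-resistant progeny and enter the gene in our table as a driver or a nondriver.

Entering "nondriver" after an even split could bury a working gene. That backcross, or an earlier one, might have converted a paralog into an antidote, and being sisters does not rule this out. Before mating, I will amplify the closest paralogs from both strains with unique flanking primers, antidote-only copies first, and Sanger-sequence them end to end. I am looking for departures from the reference that match my candidate, particularly in the last exon. How often these arise is unknown. Any suspect gets deleted in both parents, and crosses with and without it will show whether it matters.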